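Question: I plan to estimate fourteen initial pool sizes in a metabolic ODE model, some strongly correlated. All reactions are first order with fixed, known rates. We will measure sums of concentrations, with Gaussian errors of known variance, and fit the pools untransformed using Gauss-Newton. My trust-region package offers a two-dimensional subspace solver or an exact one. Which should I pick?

Best answer: People often fret about the exact solver's algebra, but with fourteen unknowns its cost is trivial. A subtler issue arises whenever you thoroughly minimize a substitute for your objective, since you may end up exploiting its defects. In nonlinear biochemical fits, exact steps can bring fewer successes per gradient evaluation than gradient–Newton plane steps, probably because the Hessian is only approximate. Reports conflict, so those fits call for a trial of both.

That explanation requires a gap between the quadratic and the real objective, and you have none. With fixed first-order rates, every concentration is linear in the initial pools. Your known Gaussian variances then make the negative log-likelihood exactly quadratic, and the Gauss-Newton matrix is its true Hessian. Predicted and actual decreases agree to numerical accuracy, so the best step in the whole trust region is at least as good as the best in any plane through it. Pick the exact solver.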